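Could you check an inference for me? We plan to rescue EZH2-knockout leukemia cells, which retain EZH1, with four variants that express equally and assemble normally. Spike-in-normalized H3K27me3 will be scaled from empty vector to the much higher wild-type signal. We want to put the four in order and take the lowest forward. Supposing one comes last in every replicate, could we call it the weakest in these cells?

Most people would worry that normalization hides a global loss of the mark, but your spike-in covers that.

I paused instead over your zero, since a control with activity of its own makes everything measured against it look smaller. In rats, an injected antibiotic meant to spare the gut can shift microbial metabolites, possibly by arriving through bile, so subtracting it can understate the oral effect. Similarly, EZH1 can rise after knockout and fall on rescue, probably giving empty-vector cells methylation that rescued cells lack.

That matters when a conclusion rests on a score's size or sign, whereas yours rests on order. Within a replicate, you subtract one number from all four signals and divide by one positive number, which cannot make them change places. So yes, keep empty vector as zero, and take forward the variant that consistently comes last as the weakest of the four.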